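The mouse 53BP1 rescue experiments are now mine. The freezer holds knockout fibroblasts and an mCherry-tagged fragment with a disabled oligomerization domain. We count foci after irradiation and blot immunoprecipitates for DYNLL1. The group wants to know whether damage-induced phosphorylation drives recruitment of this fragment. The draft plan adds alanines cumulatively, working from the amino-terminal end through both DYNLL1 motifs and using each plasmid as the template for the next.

Cumulative cloning would mislead me here. By the time I reached the second motif, the plasmid could already carry an alanine just upstream of the first. DYNLL1 holds that flank too, and a serine change five residues before an anchor can weaken binding. Two modest defects could together erase foci, and I would blame the last phosphosite I touched.

Instead, I will mark off both anchors, each with at least five preceding residues and a small trailing margin, keeping doubtful positions inside. One plasmid will lose only the sites outside those stretches. Each inside substitution will start from the parent template, and I will then combine them deliberately.

All will keep the oligomerization defect and run beside the parent and a version with both anchors disabled. A reduced DYNLL1 band counts as a warning even if it exceeds that control.

Because the flanking contact is inferred, I will check binding with and without irradiation and compare unphosphorylated wild-type and mutant peptides. If the outside-site mutant is recruited normally, only those outside sites are shown to be dispensable.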